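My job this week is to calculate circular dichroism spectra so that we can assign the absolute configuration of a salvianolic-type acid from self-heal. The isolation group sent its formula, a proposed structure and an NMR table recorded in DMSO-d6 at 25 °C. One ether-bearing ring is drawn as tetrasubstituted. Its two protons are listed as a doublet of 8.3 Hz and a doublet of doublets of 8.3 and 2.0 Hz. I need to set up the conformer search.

That 2.0 Hz splitting has no partner, which suggests a third proton on the ring. Such acids can have aromatic and oxymethine signals broadened beyond detection in DMSO-d6, so the table gives only a minimum count, and I could be modelling the wrong molecule. I will ask the group to add a few microlitres of D2O and recount, watching for new broad peaks. Should signals still be lacking, I will request warm HSQC and HMBC, starting near 328 K. I will build conformers after they have reassessed the ring substitution.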